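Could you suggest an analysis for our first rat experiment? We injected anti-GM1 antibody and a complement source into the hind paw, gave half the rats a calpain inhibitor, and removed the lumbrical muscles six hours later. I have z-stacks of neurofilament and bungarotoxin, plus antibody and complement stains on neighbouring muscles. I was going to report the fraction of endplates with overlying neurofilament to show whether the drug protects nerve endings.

Make your endpoint the percentage of terminals with continuous branches. Injured neurofilament can break up while staying in place, so your proposed count could rate a wrecked ending as highly as a protected one.

The evidence for this is limited and comes from mouse diaphragm. Begin by comparing injured and uninjured rat lumbricals to see whether the stain breaks up or vanishes. If it vanishes, your count is adequate. Otherwise, save reference pictures and settle your definitions now.

Have the files coded, then pick at least 100 endplates per rat with only bungarotoxin displayed. Call each terminal normal if its branches are unbroken, fragmented if it consists of separate pieces, or absent if nothing exceeds background. Trace doubtful gaps through the stack. Above all, keep bright fragments out of the normal class.

Divide each rat's normal count by its total across all three classes and multiply by 100. Compare these values between treatments, and show the full breakdown too. Uninjured muscles should score overwhelmingly normal, a second blinded reader should agree, and antibody deposition should match across groups.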